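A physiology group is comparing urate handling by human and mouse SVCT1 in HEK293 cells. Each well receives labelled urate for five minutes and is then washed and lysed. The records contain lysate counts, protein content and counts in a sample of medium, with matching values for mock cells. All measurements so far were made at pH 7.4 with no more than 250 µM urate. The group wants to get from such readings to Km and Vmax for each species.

The counts that SVCT1 brings into cells from tracer urate in five minutes are about the same at pH 10 as at pH 7.4. The value of this fact follows from how the counts arise.

During linear uptake, cellular counts equal clearance × protein × time × counts per microlitre of medium. Clearance is therefore C = (cellular counts/mg/min)/(medium counts/µL). Subtracting mock clearance isolates the carrier, and multiplying by concentration S in µM gives the rate v in pmol/mg/min.

Since v = Vmax × S/(Km + S), it follows that C = Vmax/(Km + S). When S is far below Km, this reduces to Vmax/Km, so the existing readings can hardly separate the constants. That takes millimolar urate, which dissolves poorly at neutral pH but is workable at pH 10.

A paper calculation argues against the change. With a second pKa near 10, the monoanion fraction, 1/(1 + 10^(pH − pKa)), is about one half, and a stress penalty lowers the forecast further. However, converting that fraction into activity assumes that uptake follows the bulk monoanion. The appropriate expectation for SVCT1 is R = C(pH 10)/C(pH 7.4) ≈ 1. This is unexplained and does not prove dianion transport. It also rests on little replication, so R must be measured.

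1. Prepare sodium-matched Krebs–Ringer buffers, using 20 mM CAPS at pH 10, and confirm linear uptake and intact cells.
2. Measure R with a confidence interval at 10 µM urate for each species.
3. If R is near one, measure C up to 1.5 mM at pH 10 and fit the rates against total urate. If it is not, report neutral clearance over the soluble range.

The same equations set the limits. R compares only Vmax/Km, so the constants must be reported as pH 10 values, and a Km near the highest S remains loosely determined.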